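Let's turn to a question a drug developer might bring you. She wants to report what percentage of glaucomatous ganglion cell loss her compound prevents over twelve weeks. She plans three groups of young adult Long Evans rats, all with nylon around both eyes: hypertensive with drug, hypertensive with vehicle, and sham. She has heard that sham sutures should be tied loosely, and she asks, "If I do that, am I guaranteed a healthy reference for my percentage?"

No, she isn't. Loose tying makes hypertension less frequent, but some loose shams still develop it. It is well worth doing, because in these rats a snug suture that reads normal at surgery gives sustained hypertension in roughly half of eyes within three to five weeks.

Now look at her calculation. Percent protection is 100 × (drug count − vehicle count) / (sham count − vehicle count). Hypertensive shams lose ganglion cells, so the denominator shrinks, and a partly effective compound looks better than it is.

Here is how she gets a reference she can defend. She habituates the rats to rebound tonometry on alternate days for a week, then records baseline pressure. Under ketamine-xylazine, she passes 8-0 nylon beneath the conjunctiva five or six times, 1.5 mm behind the limbus, without penetrating the sclera. She ties a slipknot with three simple throws, leaving gaps she can actually see between nylon and conjunctiva. Both eyes get the same treatment, and she checks pressure at two minutes.

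Then comes the part I most want you to remember. She measures again every week until the end, with the rats awake, between 10 am and noon. If two measurements are within 2 mmHg, she averages them. Otherwise she takes a third and uses the median. And she fixes her acceptance rule before seeing any counts. Requiring at least 80% of readings below 20 mmHg is workable, although a mild rise could slip through.

Should she call the accepted eyes normal? Loose shams still lose some acuity, so she should describe her result as protection relative to sham. She must also remember that two eyes from one rat are not independent.

So tell her to tie with gaps, measure for all twelve weeks, drop the sham eyes that fail, and calculate her sham count from per-rat averages of those that remain.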